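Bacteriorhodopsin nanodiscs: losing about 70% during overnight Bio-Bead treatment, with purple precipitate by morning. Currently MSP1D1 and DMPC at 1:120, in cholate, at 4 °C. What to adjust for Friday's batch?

My best bet is too much lipid, compounded by the cold. MSP1D1 holds about 80 DMPC per scaffold in an empty disc, and fewer with bacteriorhodopsin inside. DMPC also assembles best near its 24 °C transition and is in the gel phase at 4 °C.

For Friday, I would make these changes, in order of importance:

1. Incubate at 24 to 25 °C, both for an hour before adding beads and throughout detergent removal.

2. Drop MSP1D1:DMPC to about 1:70. Dissolve the dried lipid until clear with at least two cholates per lipid, and keep the final mixture around 7 to 10 mM DMPC and 20 mM cholate.

3. Keep the scaffold in excess, at 5 to 10 MSP per bacteriorhodopsin, so that every monomer finds a disc. If you want trimers, use the larger MSP1E3D1 and titrate the lipid again.

4. Shorten the bead treatment to 3 to 4 hours, since long exposure can adsorb lipid and protein. Use about 0.5 to 0.8 g of washed, damp beads per ml, added in two portions an hour apart, with gentle rocking in the dark.

Also check that the starting protein is really solubilized, usually in Triton X-100 or octyl glucoside, because cholate alone dissolves purple membrane poorly. Spin at 100,000 g for 30 minutes and use only the supernatant. Triton comes out more slowly, so allow extra time with fresh beads if you use it.

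If you can, run 100 µl pilots beforehand at 1:55, 1:70 and 1:85 at 24 °C, plus 1:70 at 4 °C to isolate the temperature effect. Spin, compare recovery at 550 to 560 nm, and check the best by size exclusion. A purple pellet means folded protein is still aggregating, whereas purple beads mean adsorption, so use fewer.

If everything still precipitates, remove the cholate more gently by dialysis at 24 °C, finishing with a short bead treatment.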